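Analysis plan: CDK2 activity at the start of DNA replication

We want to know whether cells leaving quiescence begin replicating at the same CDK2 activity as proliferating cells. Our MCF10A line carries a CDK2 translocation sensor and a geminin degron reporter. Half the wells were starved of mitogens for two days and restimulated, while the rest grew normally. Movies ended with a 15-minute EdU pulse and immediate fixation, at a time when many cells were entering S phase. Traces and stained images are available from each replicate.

The main decision is when to read the CDK2 sensor. We will read it at geminin onset plus a delay determined for each condition. Onset reflects APC/C-Cdh1 inactivation and approximates replication start in proliferating MCF10A cells. In their first cycle out of starvation, detectable synthesis follows roughly an hour later. Sampling both at onset would compare cells that are starting replication with cells still well short of detectable synthesis.

To locate onset, we will fit F(t) = a + b·t + c·max(0, t − t0) where each geminin trace turns steadily upward. The breakpoint t0 will be found identically in every well, as changing detectors changes the delay.

To measure the delay, we will match the fixed nuclei to their movies and arrange them by fixation time minus t0. Bins will span 20–30 minutes and ideally hold more than 50 cells. We will plot the binned EdU medians for restimulated and proliferating wells separately. In each plot, d is the point at which the median leaves the level of reporter-low G1 cells and stays above it. Before proceeding, we will confirm that d is reproducible and approximately zero in proliferating wells.

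To obtain the outcome, we will take the sensor's cytoplasmic-to-nuclear ratio at t0 + d, omitting cells fixed before that time, and compare condition medians across replicates. Restimulated cells will also receive an entry time of t0 + d − release time. Ratios at t0 will be reported as activity at APC/C-Cdh1 inactivation. CDK2 activity can plateau in released cells, so similar ratios at the two times would not show that the events coincide.

If bins are too sparse, restimulated cells alone will receive an explicitly assumed one-hour delay, pending further EdU wells, because support for that figure is limited. We will also examine log-scaled EdU in single cells for early starters. The delay describes a population and can miss very slow synthesis, so we will not claim exact thresholds for individual cells.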